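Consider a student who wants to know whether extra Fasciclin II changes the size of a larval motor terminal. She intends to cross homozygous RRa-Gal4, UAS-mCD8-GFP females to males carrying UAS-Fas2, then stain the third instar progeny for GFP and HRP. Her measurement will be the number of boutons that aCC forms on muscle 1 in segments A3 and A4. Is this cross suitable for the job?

The cross is suitable. Outcrossing this driver becomes a problem when a third instar experiment depends on RP2. One copy of the driver-GFP chromosome labels essentially only aCC at that stage, whereas two copies also reveal RP2. An apparent lack of effect in RP2 may then come from a neuron that was barely targeted. Results for RP2 differ between labs, so anyone studying it should compare one-copy and two-copy larvae from their own stock.

Here the measured terminal belongs to aCC, and a single copy is enough both to label and to manipulate that neuron. Whether an unlabeled RP2 has too little Gal4 or merely too little GFP makes no difference to the choice of cross. Building a two-copy genotype would cost generations and is unnecessary.

The student should set up the cross as planned, alongside driver females crossed to w1118 males, so that both groups carry one driver and one reporter. She should rear and stain them together, count the muscle 1 boutons blind to genotype, and compare the groups.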